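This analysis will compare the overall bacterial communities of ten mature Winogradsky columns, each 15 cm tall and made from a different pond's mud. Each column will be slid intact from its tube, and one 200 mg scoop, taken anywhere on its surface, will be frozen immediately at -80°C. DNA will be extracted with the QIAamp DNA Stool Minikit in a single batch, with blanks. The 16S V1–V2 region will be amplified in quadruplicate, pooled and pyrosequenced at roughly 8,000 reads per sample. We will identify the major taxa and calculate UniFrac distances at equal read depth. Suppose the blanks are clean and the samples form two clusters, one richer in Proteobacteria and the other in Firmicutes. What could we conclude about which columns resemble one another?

The reading depends on where each scoop came from, and "anywhere on its surface" leaves that uncontrolled. A mature Winogradsky column is strongly layered. Oxygen disappears within millimetres of the top of the mud, sulfide builds up below, and light reaches only the outer skin. Cyanobacteria and aerobic or sulfur-oxidising Proteobacteria tend to occupy the top, purple and green phototrophs form bands beneath, and fermenters such as clostridia, which are Firmicutes, are favoured in the anoxic depths.

Position could be ignored if variation within a column were small beside variation between columns. Here a 200 mg scoop is roughly half a centimetre across, small enough to fall within one band of a 15 cm column, and bands can differ in their dominant phyla. A split between Proteobacteria and Firmicutes is just what upper and lower scoops could give. Ten scoops from a single column might produce the same two clusters.

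We could therefore conclude only that the scoops fall into two community types. We could not say which columns resemble one another, or attribute the clusters to the source ponds. Pond differences may be real, but one scoop per column cannot separate them from position. Clean blanks, pooled PCRs and equal read depth support the measurement of each scoop without making it representative.

Sampling will be changed before the columns are opened. We will cut each at the same depths, for example 0–1, 4–5, 9–10 and 14–15 cm, homogenise each full slice and extract 200 mg from it. Columns will then be compared at matching depths. If only one sample per column is affordable, we will homogenise the whole column before subsampling. Columns will be called similar only if they group together across matched layers or as whole homogenates.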